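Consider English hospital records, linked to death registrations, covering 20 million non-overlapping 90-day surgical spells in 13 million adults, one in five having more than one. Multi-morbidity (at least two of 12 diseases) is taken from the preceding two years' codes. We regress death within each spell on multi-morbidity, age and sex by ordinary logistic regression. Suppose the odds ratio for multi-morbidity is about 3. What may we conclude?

Logistic regression compares the odds of death between spells with and without multi-morbidity, holding age and sex fixed. Its usual standard errors treat the spells as independent, whereas here some people contribute several. That could make the confidence interval too narrow, but there are only about 1.5 spells per person, and because the windows do not overlap, no death is counted twice. With 20 million spells, even doubling the standard error would leave an interval extending only a few per cent either side of the estimate. Repeated spells therefore give no reason to doubt an odds ratio of 3.

We may conclude that, among surgical spells in patients of the same age and sex, recorded multi-morbidity is associated with about three times the odds of death within 90 days. Since death is uncommon after most surgery, this is also roughly three times the risk. Multi-morbidity is thus a strong marker of postoperative mortality, although the model does not say how much of the excess the diseases themselves cause.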